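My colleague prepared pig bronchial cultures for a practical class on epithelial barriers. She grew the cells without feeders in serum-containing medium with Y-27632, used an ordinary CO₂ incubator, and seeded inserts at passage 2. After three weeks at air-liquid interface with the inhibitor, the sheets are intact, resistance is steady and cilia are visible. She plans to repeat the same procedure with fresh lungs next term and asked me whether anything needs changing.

Her procedure can stay as it is. Ambient oxygen becomes a concern when pig airway cells undergo long feeder-free expansion. By around passage 30 they still look healthy but almost always come apart on differentiation, which is why such stocks should be grown at 2% O₂.

She seeds at passage 2 with Y-27632 present, where expansion oxygen makes little difference. Her stable resistance and cilia can be taken at face value. She should use the same incubator next term and make her usual barrier checks before class.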